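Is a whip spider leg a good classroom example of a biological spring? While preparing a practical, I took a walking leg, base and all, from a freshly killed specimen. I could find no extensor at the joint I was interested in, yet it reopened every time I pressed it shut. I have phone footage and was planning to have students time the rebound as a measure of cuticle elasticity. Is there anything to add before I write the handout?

Check that the joint still rebounds when it is cut out and open at both ends before you call it a spring. A severed leg has lost pressure from the body, but it may still be full of hemolymph. Where the basal segment, the coxa, narrows enough to hold that fluid in, pressing a joint shut raises the pressure that reopens it. Your students could be timing hydraulics.

Use a fresh specimen relaxed with ethyl acetate vapor, and work in buffered saline. Avoid ethanol-fixed material, whose muscles have shortened. Look at how wide the coxal opening is, then film a similar bend at every stage below.

1. Start with the leg on the animal, both undisturbed and while you press the body to raise its pressure.
2. Take the leg off with its coxa undamaged. A quick return tells you only that the body is not needed. Repeat and keep the clips in order, because a steadily slower return may mean fluid is escaping.
3. Trim away the coxa. A sudden loss of speed suggests that the leg had been holding pressure.
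4. Snip through the middle of the segment on each side of your joint, and leave the stumps unsealed. A brisk return here is your evidence for elasticity.
5. If it does return, slice the ventral membrane without touching the dorsal hinge. If reopening stops, the membrane is the likely spring.

The third and fourth stages are the ones you cannot skip. Millipede and stone centipede legs can look equally lively when whole, yet the former seem to rely on enclosed fluid and the latter on an elastic membrane. That picture comes from very few animals, so your species needs its own test.

Don't let students convert time ratios into shares of force. Cutting also harms tissue, and a firm answer would take torque readings over a range of angles at set pressures.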